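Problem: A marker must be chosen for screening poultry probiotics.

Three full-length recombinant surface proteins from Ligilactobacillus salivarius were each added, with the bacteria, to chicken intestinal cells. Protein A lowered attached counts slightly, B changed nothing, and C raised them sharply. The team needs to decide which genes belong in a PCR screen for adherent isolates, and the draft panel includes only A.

Action: Retest B and C before ordering primers. A whole adhesin can link bacteria to host cells, masking or reversing inhibition, so this ranking could discard your best marker. Measure each protein's binding to both partners by flow cytometry. Trim any that binds both to its ligand-binding domain, and confirm that only host binding remains. Repeat the assay with the trimmed, whole and irrelevant proteins in parallel. Shortlist candidates whose validated competitor lowers attachment, comparing 100 × (1 − treated/control) at saturating doses. The rise with C cannot by itself justify inclusion.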